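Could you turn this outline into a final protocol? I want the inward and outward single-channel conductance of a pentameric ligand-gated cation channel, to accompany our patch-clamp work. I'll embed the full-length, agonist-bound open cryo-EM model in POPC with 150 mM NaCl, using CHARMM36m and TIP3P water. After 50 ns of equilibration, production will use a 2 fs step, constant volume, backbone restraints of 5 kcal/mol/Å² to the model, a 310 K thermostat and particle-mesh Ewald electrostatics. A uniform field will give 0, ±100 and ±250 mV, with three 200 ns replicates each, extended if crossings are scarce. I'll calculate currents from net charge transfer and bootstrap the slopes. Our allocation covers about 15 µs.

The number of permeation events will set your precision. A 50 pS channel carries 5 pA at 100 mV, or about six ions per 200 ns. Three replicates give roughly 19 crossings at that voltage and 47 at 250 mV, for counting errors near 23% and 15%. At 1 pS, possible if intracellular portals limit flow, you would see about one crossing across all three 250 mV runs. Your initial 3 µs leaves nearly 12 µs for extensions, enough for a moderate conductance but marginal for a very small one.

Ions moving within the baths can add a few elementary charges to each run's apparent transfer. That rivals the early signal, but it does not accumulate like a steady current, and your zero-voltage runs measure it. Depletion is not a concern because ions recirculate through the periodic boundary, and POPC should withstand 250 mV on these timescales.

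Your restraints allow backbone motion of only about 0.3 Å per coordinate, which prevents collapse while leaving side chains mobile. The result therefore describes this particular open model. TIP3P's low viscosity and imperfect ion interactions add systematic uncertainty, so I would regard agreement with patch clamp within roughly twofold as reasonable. Could holding this particular model distort one direction more than the other? It could if a frozen entrance supplied ions more slowly than the pore passed them. Nothing in your outline identifies such a site, and it took experiments to find one, on evidence that is still sparse for these proteins. Their extracellular domain can be too compact as deposited, pinching the lateral fenestrations and starving inward current. Relaxation can take over half a microsecond, so both your short equilibration and longer restrained runs risk false rectification.

I would therefore spend the first 4 µs on four runs without backbone restraints or voltage, holding the agonist with weak distance restraints. Plot fenestration radii against time to see whether your model changes in this way. After they plateau, pick two representative snapshots whose pores remain open and hydrated. Apply your 5 kcal/mol/Å² restraints to those coordinates and run the full voltage series on each, using another 6 µs. Extend where crossings are scarce, then compare the separately bootstrapped inward and outward slopes, and their ratio, with your recordings.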